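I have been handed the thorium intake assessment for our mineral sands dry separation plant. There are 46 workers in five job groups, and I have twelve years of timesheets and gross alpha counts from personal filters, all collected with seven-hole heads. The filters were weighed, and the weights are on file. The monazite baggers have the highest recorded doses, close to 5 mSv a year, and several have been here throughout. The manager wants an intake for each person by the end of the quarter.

I could multiply group concentrations by hours and stop, but nothing would test the answer. True intakes could be several times higher, and people with matching records could differ widely. The baggers and other long-serving workers need urine or lung measurements.

First I will repair everyone's air estimate. I need the activity median aerodynamic diameter and a sampler validated for it, because our heads can miss half or more at 10 µm and above. Dust also absorbs alpha particles. At a loading of L mg/cm², the percentage lost is about 30.3L − 4.90L² + 0.283L³, so I will divide each count by the fraction remaining.

I will take arithmetic group means, review groups whose geometric standard deviation reaches 2.5, and sample each bagger repeatedly. Intake is concentration times hours times breathing rate, which is 1.2 m³/h for light work or 1.7 for heavy, so I should watch the work. Dividing by six gives thorium-232, assuming chain equilibrium.

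Will the independent check have enough signal? Several years at 1 Bq/day gives about 0.2 mBq/day in urine and 20 Bq in the lungs. ICP-MS detects 0.002–0.01 mBq/day, while lung counting needs 10–30 Bq. Unexposed controls will give me the dietary background.

I will collect repeated 24-hour urines, since one is uncertain by a factor of about 1.6. Using current ICRP models with Type S absorption, nose breathing and our particle size, I will predict each person's result for 1 Bq/day over their service. The background-corrected measurement divided by that prediction is their daily intake, to compare with air estimates for the same years.

Then I will vary particle size, mouth breathing and dissolution rate. Dissolution mainly affects the urine estimate, so I want lung counts where feasible. If a gap persists, I will investigate sampling, grouping and respirator use and reassess that person. I will not borrow a multiplier, because the evidence comes from one industry and depends on the models.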